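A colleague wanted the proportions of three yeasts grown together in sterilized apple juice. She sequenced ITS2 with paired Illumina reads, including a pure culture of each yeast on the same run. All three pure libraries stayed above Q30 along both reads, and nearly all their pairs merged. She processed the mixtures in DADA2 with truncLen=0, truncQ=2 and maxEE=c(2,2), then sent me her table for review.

Her processing is appropriate. These settings can erase a fungus when its reads deteriorate midway, because the poor ends cause rejection at filtering or merging. That is when sliding-window trimming beforehand is worthwhile. Here, however, every member of the community was sequenced alone on the same run, and each gave good reads that joined successfully. None of her yeasts has a damaged tail to remove. She should keep the table and plot the proportions as planned, labeling them as shares of ITS2 reads.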